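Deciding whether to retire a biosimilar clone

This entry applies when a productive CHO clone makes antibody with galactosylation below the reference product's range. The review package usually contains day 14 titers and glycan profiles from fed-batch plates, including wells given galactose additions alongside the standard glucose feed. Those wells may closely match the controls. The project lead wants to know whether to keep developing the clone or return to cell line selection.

Most reviewers would first compare supplemented wells with controls and, seeing no shift, retire the clone as uncorrectable. However, galactose can do little on top of full glucose and still work when it replaces much of it.

1. Record the result as "inactive as a bolus," because only that regimen was tested.
2. Retest with galactose making up 0, 10, 21, 42 and 83% of fed sugar by mass. For a normal glucose amount S and fraction f, give f × S galactose and (1 − f) × S glucose. This step matters most, since the response may require a large share.
3. Use these mixtures at every sugar feed from day 4 to sustain exposure.
4. Follow glucose, viability and osmolality. Lower f if glucose is exhausted, because rescue additions change the ratio.
5. Include identical galactose doses and timing over full glucose. Findings differ among laboratories, and ratio has not been separated from dose and schedule.
6. Take the lowest useful fraction with acceptable titer into pH-controlled bioreactors, where the shift may be larger.
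7. Decide the clone's future only after this retest, since needless reselection costs months.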